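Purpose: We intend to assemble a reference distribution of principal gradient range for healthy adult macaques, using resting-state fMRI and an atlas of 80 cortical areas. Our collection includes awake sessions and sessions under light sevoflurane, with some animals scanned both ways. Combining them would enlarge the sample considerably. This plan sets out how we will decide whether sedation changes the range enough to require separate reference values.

Rationale: A nonsignificant test under BrainSpace's MATLAB defaults will not justify pooling. In macaque cortex divided this coarsely, those settings leave light sevoflurane undetected, yet a cosine kernel shows a significantly narrower range. Raising density alone also misses this condition, and changing alpha leaves the verdict as it was. A robustness check that omitted the kernel could therefore be falsely reassuring.

Embeddings: The primary analysis will use normalized angle at 10% density, since that is what most users of the reference will run. We will also use cosine at 10% and normalized angle at 50% and 90%. Alpha will be 0.5 throughout. Each scan will yield four ranges, each the maximum minus the minimum of its principal gradient.

Effects: In animals scanned in both states, we will calculate the mean awake-minus-sedated difference and divide it by the within-animal, within-state standard deviation across scans. Confidence intervals will treat the animal as the sampling unit. Before looking, we will fix the largest standardized difference acceptable for pooling.

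Quality: We will summarise head motion, count each graph's connected components and flag graphs joined only by a few weak links. Effects will then be recalculated using low-motion, well-connected scans.

Interpretation: A smaller p-value will not by itself count as better sensitivity, because nearly equal effects can straddle the threshold. If an alternative yields consistently larger effects in the same direction in the clean subset, we will prespecify it for the next round of data collection. Otherwise the primary analysis will stand, with no sensitivity claim, and conflicting results will be described as depending on the pipeline. All four analyses will appear in the report.

Decision: We will pool only if the intervals lie inside our margin under all four settings. In every other case, we will publish separate awake and sedated references.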